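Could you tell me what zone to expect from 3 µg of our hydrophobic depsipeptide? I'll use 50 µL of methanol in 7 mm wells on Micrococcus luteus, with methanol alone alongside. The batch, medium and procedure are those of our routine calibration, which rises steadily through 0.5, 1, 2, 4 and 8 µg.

You might worry about methanol inhibiting the lawn, but your solvent well will reveal that. More interesting is the greasy compound, since such materials can give weaker responses at higher doses. Soap-like molecules do so in a fluorescent assay of binding to bacterial lipids, probably by trapping the dye in clusters.

A hydrophobic peptide's zone can likewise shrink to nothing above its best dose, for unknown reasons. To mislead you, though, that decline must reach the dose you use. Yours lies inside a range where zones keep growing under identical conditions.

Interpolate as usual, plotting squared zone width against log dose. Expect a zone between those for 2 and 4 µg, and run the plate as planned.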